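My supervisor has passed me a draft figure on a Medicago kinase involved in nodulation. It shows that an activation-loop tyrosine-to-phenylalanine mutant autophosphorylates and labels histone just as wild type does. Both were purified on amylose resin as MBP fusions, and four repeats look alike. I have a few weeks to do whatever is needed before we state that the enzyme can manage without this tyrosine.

I'll remake the comparison with GST alongside MBP, and assay tag-free portions of both. A mutant can work with one partner and barely function with another, even when wild type accepts either, so a fifth MBP repeat would settle nothing. Such cases are thinly documented, and only testing will show whether ours is one.

Each format gets its own kinase-dead background, which I'll subtract before dividing the mutant's initial rate by wild type's at matched molarity. I'll call the substitution tolerated only if activity persists throughout. Otherwise, we report that it depends on the construct.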